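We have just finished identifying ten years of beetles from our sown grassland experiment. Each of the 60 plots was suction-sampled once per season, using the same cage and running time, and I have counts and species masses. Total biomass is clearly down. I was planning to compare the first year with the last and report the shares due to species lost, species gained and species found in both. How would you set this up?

That comparison would exaggerate both losses and gains, since even simultaneous samples catch different beetles. Correcting it by permuting individuals between years would then understate the decline, because the permuted samples inherit your falling totals.

Get the reference from inside each catch. With N beetles, draw a Poisson number with mean N/2, put that many randomly chosen individuals in A, and leave the others in B. Redraw if either is empty. Run your partition from A to B and from B to A, and treat these as comparisons zero years apart.

Keep those halves for the real intervals, pairing like letters and starting from each of years one to five. Drop lags with only one year pair. Fit each component against lag, including zero, with random effects for plot, start year and end year. Do so for 1,000 random subsets in which no plot-year repeats, and quote medians and 95% percentile intervals per half-sample.

Look for losses deepening beyond their zero-year level. Halves may approximate true replicates in small plots like yours, but evidence is slight, so take some second samples next season.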